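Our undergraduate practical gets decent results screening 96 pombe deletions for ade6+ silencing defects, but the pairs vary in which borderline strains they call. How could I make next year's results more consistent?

I'd replace judging colour from memory with scoring against reference strains on the same plate. Borderline pinks are where people's thresholds differ most.

1. Put the silenced parent, clr4Δ and a reliable intermediate from this year's screen on every plate. This means splitting the 96 across two plates, which also lets you avoid edge positions.
2. Pour one batch of low adenine medium at a fixed volume per plate. Use YE without added adenine, or PMG with about 10 mg/L adenine and the other required supplements.
3. Spot equal volumes from one set of fresh cultures, since inoculum size affects colour.
4. Fix the timing, typically four days at 30°C and one or two at 4°C to deepen the red.
5. Photograph plates under identical lighting, and have both students independently score coded strains from 0 to 3 against a photographic key. Record poor growth separately.
6. Pool the class scores, agree a cutoff beforehand, and restreak disputed strains to single colonies.
7. Also spot onto supplemented PMG with and without adenine for about five days. Let clear growth above the parent without adenine settle borderline calls, since pink alone is weak evidence of a silencing defect.

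Before changing much, have several people score the same photographs from this year, if you have them. Disagreement points to scoring, while agreement points to differences between plates.

Some strains will still vary because silencing variegates, so allow an "intermediate" call. Their sectored colonies make a good lesson in epigenetics.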